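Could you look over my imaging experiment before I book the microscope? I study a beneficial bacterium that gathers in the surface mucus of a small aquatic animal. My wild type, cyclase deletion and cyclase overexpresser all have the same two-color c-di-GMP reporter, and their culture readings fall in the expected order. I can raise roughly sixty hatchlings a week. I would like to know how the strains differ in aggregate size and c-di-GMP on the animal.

The usual design reads size from one color and c-di-GMP from the other, but it assumes the reporter affects all strains equally. Your overexpresser will induce it most and could aggregate poorly as a result, leaving neither reading valid. Culture may give no warning.

Split each week's hatchlings between your reporter strains and matching strains carrying only constitutive GFP, keeping dose and imaging time equal. Give the GFP groups the larger share, and take all areas and counts from them, zeros included.

Next, see whether each reporter strain reproduces its GFP partner's aggregate area, number and compactness. Examine the overexpresser first. If a pair differs, constitutive mCherry can identify the misleading construct.

For pairs that agree, outline aggregates in the constitutive channel, subtract each channel's background, and divide responsive by constitutive intensity. For the others, state that the level on the animal could not be measured reliably, and offer culture and inoculation-water readings as indirect support.

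This interference is only sparsely documented. If all three strains pass, the reporter alone will do in future.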